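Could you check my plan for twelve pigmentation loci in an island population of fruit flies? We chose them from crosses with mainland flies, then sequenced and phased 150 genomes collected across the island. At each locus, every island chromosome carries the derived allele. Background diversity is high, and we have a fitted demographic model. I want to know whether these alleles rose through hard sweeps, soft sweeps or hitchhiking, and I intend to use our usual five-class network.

Your five-class network suits this question. The concern with such a model arises when a favored allele is still segregating. Its haplotype then sits among diverse others, much as on the flank of a completed sweep, and the true target tends to be called linked. Your alleles are on every sampled chromosome, so any sweeps that carried them are effectively complete. You have no need for partial-sweep classes.

1. Simulate hard, soft, hard-linked, soft-linked and neutral regions under your fitted history, starting with about 2,000 each.
2. Divide each region into 11 subwindows. Put the selected site in the middle, or in a random flank for linked classes.
3. Apply your missing-site masks and estimated mispolarization rate.
4. Calculate your statistics, normalize each across subwindows, and train the network.
5. Classify the twelve regions with each candidate allele centered.

Experience with these classifiers varies among labs, so inspect a confusion matrix from held-out simulations. If the five classes separate well, interpret the calls as usual, taking linked calls as evidence of selection nearby.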